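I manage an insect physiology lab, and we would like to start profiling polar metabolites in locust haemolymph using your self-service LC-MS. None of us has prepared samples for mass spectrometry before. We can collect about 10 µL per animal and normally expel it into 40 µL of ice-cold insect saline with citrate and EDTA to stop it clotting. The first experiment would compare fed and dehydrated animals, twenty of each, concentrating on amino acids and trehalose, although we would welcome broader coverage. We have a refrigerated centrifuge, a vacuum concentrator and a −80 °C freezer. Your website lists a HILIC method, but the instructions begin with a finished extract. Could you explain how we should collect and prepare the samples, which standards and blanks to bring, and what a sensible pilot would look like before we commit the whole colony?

Collect straight into cold solvent and omit the saline, because salt, citrate and EDTA suppress signals and disturb HILIC. Solvent prevents clotting, although the extract will include haemocyte contents.

Expel a measured 5 µL into 95 µL of ice-cold 40:40:20 acetonitrile, methanol and water, all LC-MS grade, containing labelled amino acids and carbon-13 trehalose. Vortex immediately, hold at −20 °C for an hour, and spin at 16,000 g for ten minutes at 4 °C. Store the supernatant in aliquots at −80 °C. You needn't dry it.

For injection, dilute about fivefold in 75% acetonitrile. Trehalose is so abundant that it will probably need a separate run at a further 20 to 100-fold dilution, with its labelled standard added at that stage.

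Bring an amino acid mixture and trehalose for calibration, solvent blanks, three blanks taken through the capillaries and whole extraction, and a pool of all extracts to inject every six to eight samples.

Pilot five animals per group, matched for sex, age and sampling time, and inject in random order alongside a dilution series of the pool. Look for linear responses and pooled replicate variation below 20%. Check that dehydrated animals yield enough, scaling down if necessary. Record body mass and food intake, since dehydration both concentrates haemolymph and reduces feeding, and consider adding a fasted group with water.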